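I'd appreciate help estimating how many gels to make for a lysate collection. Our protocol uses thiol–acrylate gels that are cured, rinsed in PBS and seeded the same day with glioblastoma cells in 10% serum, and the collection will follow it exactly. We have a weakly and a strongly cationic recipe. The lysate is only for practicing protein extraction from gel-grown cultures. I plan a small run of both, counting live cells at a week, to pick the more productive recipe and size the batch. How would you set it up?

Your small run is the right test, and you should prepare its gels just as the protocol says.

A similar experiment does need more work when its purpose is to show that cells require charge. Rinsed neutral and weakly charged gels are colonized poorly, but several days of water dialysis followed by ethanol raises one-week live counts about tenfold on neutral gels and somewhat less on weakly charged ones. Neutral gels then equal highly charged ones. This is known for one glioblastoma line on one gel family, and its cause has not been identified.

What settles your case is that the collection will use gels rinsed and seeded on the day of casting. You need the yield under those conditions, whatever produces it. Counts from dialyzed gels could lead you to make the wrong number.

1. Cast replicate gels of both recipes from sterile ingredients, at the size you will use for the collection.
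2. Rinse and equilibrate them according to your protocol, keeping the same interval between curing and seeding.
3. Seed both recipes from one cell suspension at your usual density. Include plastic wells to confirm that the cells are growing normally.
4. Count live and dead cells on day 3 for an early check and on day 7 for the yield. Look at cell shape both times.
5. Choose the recipe with more live cells per gel on day 7. Expect that to be the strongly cationic one.
6. Divide the total number of cells you need by its mean live count per gel, round up, and allow spares according to the variation between replicates.

Record the result as the yield on gels prepared by this protocol, without concluding that the cells need charge. Then cast the full batch of the winning recipe and rinse it as usual.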